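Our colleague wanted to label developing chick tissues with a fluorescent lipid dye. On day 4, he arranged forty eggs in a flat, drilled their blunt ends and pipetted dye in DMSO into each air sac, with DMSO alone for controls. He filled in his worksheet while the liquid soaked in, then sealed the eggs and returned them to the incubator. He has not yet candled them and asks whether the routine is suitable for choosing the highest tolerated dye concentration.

Seal each egg and put it on its side the moment it has been dosed, before reaching for another or writing anything. A wait of only a few minutes blunt end up has been reported to cost embryos. At this age the embryo rides on top of the yolk, so standing the egg probably holds it against concentrated DMSO, while tipping it moves the embryo clear. His controls shared that risk, and his first eggs waited longest. Any deaths could therefore be wrongly blamed on the dye.

The repeat should run as follows.

1. Keep the eggs horizontal at 37.5°C and 60% humidity, and find a bench rack that supports them that way.
2. Candle them, outline the air sacs and assign viable eggs at random, alternating treatments through the session.
3. Set out labels, melted paraffin and solutions beforehand. Concentration in µg/µl is dose in µg/g times egg mass in grams, divided by volume in µl. For 1 µg/g in a 60 g egg, 20 µl must contain 3 µg/µl.
4. Pick up a single egg, disinfect the blunt end and drill above the air sac.
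5. Release 20 µl onto the inner shell membrane, leaving it intact.
6. Wax the hole and lay the egg down within seconds.
7. Move the eggs, still lying down, to random incubator positions and turn them every six hours.

Neither the mechanism nor the size of the harm has been confirmed under controlled conditions. He should check his technique by candling a pilot set of vehicle-injected and uninjected eggs. Losing up to about a tenth by day 18 is reasonable. Much heavier vehicle losses call for a look at standing time and membrane damage, followed by a smaller volume.

Finally, a dye may seem well tolerated because little of it crosses the membrane. He should measure it in tissue from a few embryos at every dose.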